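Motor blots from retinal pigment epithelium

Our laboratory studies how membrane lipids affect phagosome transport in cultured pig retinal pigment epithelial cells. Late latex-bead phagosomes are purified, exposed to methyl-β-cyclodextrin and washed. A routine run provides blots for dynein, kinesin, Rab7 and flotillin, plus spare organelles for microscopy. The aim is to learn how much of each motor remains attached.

Load equal bead numbers and report every protein on its own. On macrophage phagosomes, cholesterol removal releases around half the Rab7 and flotillin but leaves dynein behind, so dividing by either marker falsely doubles the motor. That pattern is not found by all laboratories. Establish retention afresh for these cells, and for kinesin.

1. Read OD600 after washing and convert it with a bead calibration curve. This is the critical step, because bead number tracks organelles whatever the membrane loses.

2. Blot an untreated control and a 10–30 mM series (15 minutes, 22°C) within the linear range. Treated signal divided by control signal then gives retention directly.

3. Stain with filipin, because an unchanged motor means little if extraction failed.

4. Trace motor staining around 20 or more coded phagosomes per condition. Smoother traces with equal means suggest declustering, which blots cannot detect.

5. Assay movement alongside treated motor-coated beads to exclude direct inhibition. Retained motors can fail as a team.

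6. Before blaming declustering, reproduce it with purified lipophosphoglycan and confirm that cholesterol, Rab7 and dynein persist, since cyclodextrin also removes a regulator.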